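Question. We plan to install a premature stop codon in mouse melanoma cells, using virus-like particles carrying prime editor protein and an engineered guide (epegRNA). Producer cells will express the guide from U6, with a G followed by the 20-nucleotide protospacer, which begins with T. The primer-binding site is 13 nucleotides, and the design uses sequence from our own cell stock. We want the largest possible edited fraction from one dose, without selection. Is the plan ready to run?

Model answer. A tumour line might differ from the reference genome at the target, but designing from the stock's own sequence removes that worry.

More important is that something added to help make a molecule stays on it while it works, and the molecule is supplied only once. Continuous production can hide a small handicap. When a component is scarce and soon disappears, the same handicap can substantially reduce the yield.

Here the addition is the G that helps U6 transcription, which lengthens the spacer to 21 nucleotides. The scarce component tends to be the epegRNA, which binds Cas9 less tightly than an ordinary guide. The overhang probably weakens loading further and may slow nicking, and the melanoma cells make no replacement. We risk a poorly edited pool in which loss of the gene seems to matter little.

The guide should therefore be revised first. In these particles, the extra G can cost roughly three- to fivefold in editing, although the evidence covers few targets. Keep the spacer at 20 nucleotides, starting with the native T, and ideally build a second version with G replacing that T. Confirm that the cloning overhang adds nothing. Produce both alongside the extended design, run replicated dose series at matched particle doses, and sequence after about three days. Use whichever gives the highest fraction of correct, indel-free reads below saturation.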